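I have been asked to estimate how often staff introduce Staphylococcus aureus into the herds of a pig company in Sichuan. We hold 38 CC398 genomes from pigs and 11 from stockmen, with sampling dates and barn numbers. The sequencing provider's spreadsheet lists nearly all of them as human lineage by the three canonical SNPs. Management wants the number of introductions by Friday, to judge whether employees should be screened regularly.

Those labels come from checking three positions that distinguish the classic European and North American livestock clade. CC398 outside it gets called human, including China's own animal-adapted clade, which is decades old and includes pig MRSA. If I count each label as a jump from staff, I may blame people for a resident pig strain.

So ancestry comes first. I will build a core-genome tree, masking recombination, with international references and Chinese patient and worker genomes. Above all, I need animal genomes from other Chinese farms, including methicillin-susceptible ones. Then I will overlay host, SCCmec, resistance genes, scn, chp and sak.

If our pigs join a supported Chinese animal clade lacking a complete immune evasion cluster, I will call them regional livestock. I would expect tet(L) there, whereas tet(M) is typical of the classic clade. Only pig isolates nested among human isolates, generally with immune evasion genes, become candidates for recent introduction. I will count independent clusters of those, check them against dates and barns, and leave ambiguous placements unresolved.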